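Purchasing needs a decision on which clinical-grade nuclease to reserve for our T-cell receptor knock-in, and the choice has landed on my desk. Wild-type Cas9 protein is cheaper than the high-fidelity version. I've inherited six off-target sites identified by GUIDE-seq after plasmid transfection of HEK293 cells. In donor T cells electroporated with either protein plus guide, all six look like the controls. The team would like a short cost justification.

What would make the dearer enzyme worthwhile? It would have to remove editing that wild-type causes in T cells, and six sites negative with both enzymes can't tell me whether such editing exists. I'm tempted to regard HEK293 as the harshest test. However, heavier cutting overall doesn't mean the same sites get cut, and uncommon breaks may never pick up a tag.

So the purchase depends on a wider comparison. I need a genome-wide homology search, tolerating three mismatches across the PAM-proximal 19 bases, pooled with the inherited six. Predictions stay in even if HEK293 showed nothing there. Then I need deep sequencing of the entire pool in T cells given wild-type protein at our process dose, with donor-matched backgrounds and independent donors for borderline calls.

Wherever indels appear, I'll retest with high-fidelity Cas9 and favor it if they fall while target cutting, template integration and viability hold. Support for that rescue is thin, so we must measure it ourselves. If none appear, I can justify wild-type, listing our detection limit and the sites tested per enzyme.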